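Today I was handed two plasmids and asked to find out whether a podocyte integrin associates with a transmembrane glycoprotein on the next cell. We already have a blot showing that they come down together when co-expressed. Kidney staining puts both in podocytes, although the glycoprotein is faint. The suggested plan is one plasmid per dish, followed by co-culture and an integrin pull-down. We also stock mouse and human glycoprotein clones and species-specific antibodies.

Faint expression still counts. If the integrin needs glycoprotein in its own membrane to reach a neighbour's, that plan would give me a convincing false negative. I can't tell how likely this is, so I'll test it.

I'll add cells carrying integrin plus mouse glycoprotein, mixed with cells carrying only human glycoprotein. My readout is human protein per recovered integrin, since mouse protein could arrive either way. I'll check that my host lacks the human protein, and include no-integrin, empty-neighbour and lysate-mixing controls. I won't interpret a blank from the simpler plan until I've seen this mix.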